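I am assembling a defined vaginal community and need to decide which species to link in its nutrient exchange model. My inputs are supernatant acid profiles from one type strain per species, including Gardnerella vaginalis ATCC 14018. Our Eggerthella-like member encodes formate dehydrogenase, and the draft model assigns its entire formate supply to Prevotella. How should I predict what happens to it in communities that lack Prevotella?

Running the model now could wrongly predict that formate disappears along with Prevotella. ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and no detectable formate output, but UPII 315-A and other Gardnerella are producers that could supply your consumer.

Validate each input strain regardless of type status. Inspect its pathway genes for interruptions, and measure secretion in triplicate at 48 hours, subtracting sterile medium. Rebuild the Gardnerella profile from a confirmed producer, then simulate removing Prevotella. Try a range of yields, because one isolate cannot establish the species' output.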